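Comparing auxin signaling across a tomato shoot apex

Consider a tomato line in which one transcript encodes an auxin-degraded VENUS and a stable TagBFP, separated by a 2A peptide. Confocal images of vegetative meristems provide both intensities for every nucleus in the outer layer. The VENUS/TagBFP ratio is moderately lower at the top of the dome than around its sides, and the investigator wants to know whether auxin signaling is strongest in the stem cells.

Two proteins made in equal amounts need not fluoresce in constant proportion. In Arabidopsis inflorescence meristems, pRPS5a-driven VENUS-2A-TagBFP reads low at the center without any degron, mimicking hormone perception. Whether tomato behaves similarly must be measured.

Prepare a nondegradable line with the same promoter, fluorophores, linker and localization, verify its meristem expression, and image it exactly like the sensor. Scale each control meristem to its peripheral median, then average the aligned meristems to obtain a baseline, B(x). Dividing sensor ratios by B(x) gives a corrected map, although this unvalidated correction assumes that both lines share one multiplicative bias.

The decision rests on the uncorrected center/periphery ratio of each plant:

Q = mean of sensor plants / mean of control plants.

Bootstrap plants from both lines, and infer stronger central signaling only when Q is convincingly below one. Applied auxin should also lower the sensor's fluorescence ratio while leaving the control's unchanged. Where no control exists, the dip can be reported, but its meaning remains open.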